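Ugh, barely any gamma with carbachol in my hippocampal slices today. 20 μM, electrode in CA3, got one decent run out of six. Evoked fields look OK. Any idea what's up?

My first suspect is oxygenation, since gamma needs much more oxygen than evoked fields do. I'd try these in order:

1. Check carbogen and flow. If submerged, aim for 5 to 6 mL/min or more, with a shallow bath and the slice raised on mesh. Use an interface chamber if that fails.
2. Measure temperature at the slice, aiming for 32 to 34°C.
3. Give fresh carbachol 30 to 60 minutes at interface (about 15 submerged), and move along the CA3 pyramidal layer before giving up.
4. Try 100 to 200 nM kainate on a failed slice. Gamma then points to the carbachol, while nothing points to the chamber or tissue.

If both drugs fail with good flow, cut fresh 400 μm horizontal slices and let them recover at interface for at least an hour.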